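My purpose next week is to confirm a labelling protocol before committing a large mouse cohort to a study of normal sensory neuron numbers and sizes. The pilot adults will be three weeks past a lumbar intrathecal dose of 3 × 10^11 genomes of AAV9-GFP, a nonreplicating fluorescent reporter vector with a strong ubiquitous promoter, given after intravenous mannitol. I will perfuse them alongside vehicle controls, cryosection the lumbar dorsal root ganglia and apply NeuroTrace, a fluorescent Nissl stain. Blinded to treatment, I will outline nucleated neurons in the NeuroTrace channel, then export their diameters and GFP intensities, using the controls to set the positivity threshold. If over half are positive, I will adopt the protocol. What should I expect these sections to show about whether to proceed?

Delivery itself looks favourable. AAV9 reaches lumbar ganglia well from the cerebrospinal fluid, the dose is substantial, and three weeks is enough for strong expression. Autofluorescence should be handled by the vehicle threshold. Counting nucleated profiles somewhat favours large cells, but that is unlikely to overturn a clear majority.

I am less comfortable with the assumption that NeuroTrace shows every neuron regardless of treatment. Nissl staining largely reports ribosomal RNA in the rough endoplasmic reticulum, and stressed sensory neurons disperse or lose that material. Although this vector cannot replicate, many genomes can enter one neuron, each driving a strong promoter. Such overexpression can injure dorsal root ganglion neurons, producing chromatolysis, altered size and sometimes death. The brightest GFP cells could therefore be the faintest in the channel used to find them.

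If so, outlining only in NeuroTrace would selectively skip the most heavily transduced cells, and blinding would not restore them. Suppose 70 of 100 neurons were transduced and 20 of those became too pale to outline or died. The export would show 50 positives among 80, about 63%, and the protocol would pass with a fifth of the population missing. Any preference for large neurons would distort the diameters too. Underestimating transduction is tolerable, but changing apparent numbers and sizes would undermine the main study, and the positivity rule cannot detect that.

I expect many GFP-positive neurons, probably over half, with a real risk of weak or absent Nissl staining among the brightest. I am fairly confident about the labelling and less sure about the extent of injury, but I would not adopt the protocol on that percentage alone. In this pilot, I would inspect the GFP channel independently for neurons lacking NeuroTrace, and compare stereological counts and sizes with vehicle controls using a separate neuronal marker such as PGP9.5. Pale, missing or resized neurons would mean lowering the dose before committing the cohort, even if the positivity target is met.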